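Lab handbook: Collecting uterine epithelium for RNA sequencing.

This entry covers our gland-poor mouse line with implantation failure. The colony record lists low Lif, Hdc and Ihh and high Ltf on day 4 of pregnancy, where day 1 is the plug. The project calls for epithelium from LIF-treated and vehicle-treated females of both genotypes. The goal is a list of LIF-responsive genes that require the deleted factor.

1. Profile Ihh, Hdc, Fst and Ltf in mutants on days 4 and 5 against day 4 controls. Weak progesterone signaling can postpone receptivity, though the evidence covers only one line.
2. Treat mutants when they best match those controls. Dosing everyone on day 4 could make incomplete priming look like a gene requirement. Without marker recovery, waiting probably will not help.
3. Verify the timing before sequencing. For a one-day lag, give 50 µg LIF intraperitoneally at 09:00 on day 5. Check day 6 attachment against vehicle-treated mutants, because some attach spontaneously.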